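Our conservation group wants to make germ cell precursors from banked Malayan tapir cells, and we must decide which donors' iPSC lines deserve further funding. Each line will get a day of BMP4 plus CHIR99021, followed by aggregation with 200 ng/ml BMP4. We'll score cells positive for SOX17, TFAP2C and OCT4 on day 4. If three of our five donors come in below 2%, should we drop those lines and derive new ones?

Don't drop them on that score. With this preinduction, further BMP4 can suppress germ cell induction, so your ranking could reject usable donors. That is unproven in tapirs, but easy to check.

For each weak line, share one preinduced batch among zero, intermediate and 200 ng/ml aggregate BMP4. Zero is a contender, never a negative control. Compare day 4 triple-positive percentages and positive cells per aggregate. Adopt zero if it wins repeatedly, keep BMP4 if that wins, and revisit preinduction and WNT inhibition if nothing works. Then judge each donor in its best condition.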